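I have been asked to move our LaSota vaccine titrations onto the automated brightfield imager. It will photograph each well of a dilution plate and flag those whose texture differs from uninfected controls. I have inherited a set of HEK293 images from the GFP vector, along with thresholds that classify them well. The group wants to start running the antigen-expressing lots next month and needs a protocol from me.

Before touching thresholds, I need to ask whether there will be anything to photograph. The vaccine could infect HEK293 and leave only occasional rounded cells, which the software would pass as background. Good performance with GFP says little about another construct. Those false negatives would lower every lot's titer. DF-1 is no escape, since it may not change visibly at all.

I will build the protocol around adherent Vero, at 15,000 cells per well in 100 µL of serum-free VP-SFM with glutamine. A day later, I will swap in 100 µL of each dilution with 1 µg/mL TPCK-trypsin, including trypsin in the mocks. Plates will stay at 37°C, with imaging on days 4 and 7.

The classifier should look for clumps of rounded cells and breaks in the monolayer. I must train it on the actual vaccine, whose clumps may be smaller than the reporter's.

Support for this cell and medium pairing is narrow, so I will run one lot in triplicate across the candidate conditions and check the automated calls by eye.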